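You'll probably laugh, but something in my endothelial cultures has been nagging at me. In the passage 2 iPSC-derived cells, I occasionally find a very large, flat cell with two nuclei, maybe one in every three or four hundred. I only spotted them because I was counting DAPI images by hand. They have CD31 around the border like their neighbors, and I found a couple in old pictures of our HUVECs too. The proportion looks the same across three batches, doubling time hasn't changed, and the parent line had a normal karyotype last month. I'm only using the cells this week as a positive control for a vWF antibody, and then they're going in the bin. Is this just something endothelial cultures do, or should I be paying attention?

Yes, this is just something endothelial cultures do. Occasional large, flat, binucleate cells turn up in both primary and iPSC-derived cultures, usually because a cell copied and separated its chromosomes but didn't finish dividing. They often become senescent and spread out, which makes them conspicuous once you've noticed one.

One in three or four hundred is unremarkable, particularly with the same proportion across batches, steady growth and a normal parental karyotype. It would only deserve attention in future cultures if they became steadily more common while growth slowed.

Go ahead with the vWF staining. Let the cells sit at confluence for a couple of days if you can, because iPSC-derived endothelium often has less vWF than HUVECs. Look for rod-shaped Weibel-Palade bodies, and set your exposure on the ordinary cells, since the giants may stain differently.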